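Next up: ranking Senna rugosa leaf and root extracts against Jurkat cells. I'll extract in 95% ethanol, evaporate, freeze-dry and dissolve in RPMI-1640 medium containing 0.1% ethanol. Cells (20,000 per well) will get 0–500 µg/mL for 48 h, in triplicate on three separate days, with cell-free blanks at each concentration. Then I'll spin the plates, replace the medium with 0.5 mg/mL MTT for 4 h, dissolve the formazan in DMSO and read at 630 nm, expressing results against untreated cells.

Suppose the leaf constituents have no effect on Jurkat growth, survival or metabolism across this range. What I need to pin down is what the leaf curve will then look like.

An ethanolic leaf extract will contain polyphenols, which can reduce MTT without any cells, and chlorophyll pigments, which absorb at 630 nm. Either could add signal as the dose rises and make an inactive extract appear to push viability above 100%.

For that to happen, enough extract must remain when the MTT goes in, and here the medium is replaced first. If roughly 5–10% of the liquid stays behind, the top dose falls to about 25–50 µg/mL of crude extract, only part of which is pigment or reducing material. The cell-free blanks go through the same steps at each concentration, so subtracting them removes the contribution from that carryover, including anything that pellets or sticks to the plastic. They would miss material held by the cells themselves, but that should be small beside the formazan made in 4 h by 20,000 Jurkat cells that have had two days to multiply.

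Reading at 630 nm, away from the formazan peak near 550–570 nm, lowers the absorbance by the same proportion in treated and untreated wells, so it cancels in the percentage. Ethanol at 0.1% is too dilute to have an appreciable effect, and cells lost during aspiration should add scatter without a dose trend.

The blank-corrected leaf curve should therefore be flat at about 100% of untreated cells from 0 to 500 µg/mL, with ordinary scatter of perhaps 10% either way and no consistent slope across the three days. There will be no midpoint to fit, so I will record the IC50 as not reached (greater than 500 µg/mL at 48 h). If the root extract gives a reproducible dose-dependent fall over the same range, it ranks as the more active of the two.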